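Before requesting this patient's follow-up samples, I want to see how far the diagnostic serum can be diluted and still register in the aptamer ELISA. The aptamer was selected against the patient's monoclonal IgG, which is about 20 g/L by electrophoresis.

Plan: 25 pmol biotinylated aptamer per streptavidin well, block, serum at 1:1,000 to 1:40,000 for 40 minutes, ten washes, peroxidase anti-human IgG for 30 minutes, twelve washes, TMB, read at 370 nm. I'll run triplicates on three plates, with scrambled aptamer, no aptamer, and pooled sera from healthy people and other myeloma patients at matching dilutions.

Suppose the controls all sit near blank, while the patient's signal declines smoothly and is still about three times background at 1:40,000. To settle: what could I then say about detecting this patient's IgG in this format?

Let's start with the arithmetic. Diluting 20 g/L by 40,000 gives us 0.5 mg/L, or roughly 3 nM IgG, which is a plausible level for aptamer capture with enzyme amplification.

Could all that washing flatter the specificity by removing other serum components? It does remove weak binders, but that is how an ELISA works, and follow-up samples will get the same washes. To mislead us, washing would have to treat patient and control wells differently. The control sera go through identical steps and stay blank, while the scrambled and no-aptamer wells exclude ordinary stickiness of this patient's IgG.

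We should also ask how far a dilution series mimics remission. Here we dilute normal IgG along with the target, whereas remission serum will contain proportionally much more of it. Blank healthy serum at 1:1,000 is reassuring, but a clinical detection limit would need patient serum spiked into normal serum at the working dilution.

So we can say that this format detects the patient's IgG selectively against the sera tested, in a concentration-dependent way, down to at least 1:40,000, or about 0.5 mg/L in the well. We haven't reached the endpoint yet, and we have good grounds to request the follow-up samples.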